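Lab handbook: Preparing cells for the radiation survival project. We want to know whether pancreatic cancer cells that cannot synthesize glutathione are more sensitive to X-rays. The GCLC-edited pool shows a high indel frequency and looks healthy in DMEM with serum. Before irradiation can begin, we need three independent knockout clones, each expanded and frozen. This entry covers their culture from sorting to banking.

1. Sort into 3 mM freshly dissolved reduced glutathione plus 100 µM β-mercaptoethanol, and keep both through banking. Glutathione alone sustains a few days of growth but hardly any colonies.
2. Do not substitute ferroptosis protection, because these knockouts die largely by apoptosis.
3. Do not rely on glutathione ethyl ester, because it may leave their glutathione pool empty.
4. Before irradiating, count knockout colonies with and without the supplements at days 10 and 17. Results differ between labs, and an inadequate medium would confound your survival curves.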